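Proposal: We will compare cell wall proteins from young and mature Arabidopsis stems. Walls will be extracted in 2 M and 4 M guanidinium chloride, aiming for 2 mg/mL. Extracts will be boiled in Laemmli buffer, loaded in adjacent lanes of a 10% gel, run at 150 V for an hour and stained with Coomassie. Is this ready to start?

Review: Not as written, because the samples carry unequal amounts of a salt that precipitates the separation's detergent. Solids can obstruct entry to a gel, and mismatched salt makes neighbouring lanes run differently, even when plenty of analyte remains mobile.

Here guanidinium meets dodecyl sulfate. You could mistake distorted lanes for differences between extracts, or decide that cleanup is unavoidable. Yet nuclear extracts at about 3 M give usable lanes directly, probably because enough protein escapes the wells early. I suspect wall proteins will too.

Per 60 µL, add 12 µL of 8 M stock to the weaker extracts and 20 µL of water to the stronger, then match protein loads. Boil with a quarter volume of 5× buffer. Start at 80 V, wait for precipitate to form and dye to enter the stacking gel, and switch off. Flush the wells, renew the buffer in the gel compartment and resume. Because this material is new to the method, first run a known mixture with and without guanidinium, several lanes apart, which should expose losses or mobility shifts.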